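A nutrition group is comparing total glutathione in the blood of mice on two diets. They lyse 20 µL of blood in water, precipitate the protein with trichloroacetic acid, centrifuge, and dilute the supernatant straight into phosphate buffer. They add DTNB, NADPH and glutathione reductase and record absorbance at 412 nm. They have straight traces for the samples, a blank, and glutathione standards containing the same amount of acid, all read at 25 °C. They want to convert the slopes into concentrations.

Begin with the source of the color. Reduced glutathione reacts with DTNB, and the reductase continually regenerates it. At low concentrations, the rate is therefore proportional to the glutathione concentration C. The enzyme also reduces DTNB slowly on its own, adding a blank rate b. A sample gives v = b + fkC, where k is the uninhibited response and f is the fraction of that response retained in the sample mixture.

Standards give a calibration slope m = f′k. It follows that (v − b)/m = (f/f′)C, which equals C whenever the two mixtures inhibit equally.

That equality fails when samples for disulfide measurement are solvent-extracted to remove N-ethylmaleimide and the standards are not. If such an extract forms much of the reaction, dichloromethane roughly halves f, and octanol is the better choice.

Here the supernatant goes directly into buffer and never meets an organic solvent. The acid and temperature are matched, so we can take f = f′. Calculate C = (v − b)/m as usual, confirm that it lies within the standards, and multiply by the overall dilution.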